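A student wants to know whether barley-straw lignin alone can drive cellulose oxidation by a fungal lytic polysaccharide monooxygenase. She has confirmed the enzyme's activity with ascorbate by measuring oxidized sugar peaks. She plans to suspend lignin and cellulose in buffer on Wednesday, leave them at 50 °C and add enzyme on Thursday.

**What should she change?**

She should combine dry lignin, cellulose, buffer and enzyme together on Thursday. A day's warm wait can cost product even when everything stays in the tube.

**Wouldn't soaking release useful electron carriers?**

Soluble phenolics probably do relay electrons, but expect limited activity from the soaking liquid and almost none from the washed solid.

**Is waiting always harmful?**

No, findings are sparse and vary between laboratories. She should replicate both schedules with matching reaction times, accepting the wait only if the blank-corrected held-to-fresh peak area ratio reaches roughly one.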